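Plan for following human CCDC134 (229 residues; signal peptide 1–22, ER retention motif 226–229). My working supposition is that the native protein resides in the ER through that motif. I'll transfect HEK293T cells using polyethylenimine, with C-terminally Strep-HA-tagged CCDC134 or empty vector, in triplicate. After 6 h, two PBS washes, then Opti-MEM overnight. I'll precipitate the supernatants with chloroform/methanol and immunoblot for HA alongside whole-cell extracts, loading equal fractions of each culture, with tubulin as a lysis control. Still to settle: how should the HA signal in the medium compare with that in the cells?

I picture a newly made molecule entering the ER, losing its signal peptide, folding and drifting to the Golgi. There, native CCDC134 would be caught by the KDEL receptor and returned. That receptor needs the motif at the extreme C terminus, including its free carboxyl group. In my construct, residue 229 is followed by Strep-HA, so the receptor cannot recognise it and the molecule travels onward.

Could binding to ER partners hold it back anyway? It might slow departure, but transient overexpression will probably outstrip those partners. With a rough exit time of one to a few hours and about 16 hours of collection, much of the protein should leave. My washes at 6 hours remove little, since expression has barely begun, and secreted protein then accumulates while the cells hold mainly recent synthesis.

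Polyethylenimine and low-serum medium could also kill some cells, but lysis would have to be extensive to rival that secretion, and tubulin in the medium would reveal it.

I therefore expect strong HA signal in the medium, probably comparable to or greater than that in the cells, with little tubulin and nothing in the empty-vector lanes. The exact ratio depends on folding speed and recovery. This would reflect the masked motif and would not refute native ER residence. To test my supposition, I'll put the tag just after the signal peptide cleavage site, leave residues 226–229 terminal, and compare it with a motif deletion at modest expression, ideally also blotting endogenous protein.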